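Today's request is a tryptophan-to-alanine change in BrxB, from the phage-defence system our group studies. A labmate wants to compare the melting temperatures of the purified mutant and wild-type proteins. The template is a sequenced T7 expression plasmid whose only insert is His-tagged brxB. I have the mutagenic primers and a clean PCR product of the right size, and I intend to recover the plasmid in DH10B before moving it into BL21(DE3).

Does the first host need special thought? It would if I were assembling a complete, expressed defence operon, because an active system may harm a cloning strain and leave only clones with inactivating mutations. Then I would go straight into a strain known to maintain it. This plasmid holds brxB alone, so it cannot make a working BREX system, and DH10B also lacks T7 polymerase. I will transform DH10B as planned, sequence a few clones and move a correct one into BL21(DE3) for purification.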